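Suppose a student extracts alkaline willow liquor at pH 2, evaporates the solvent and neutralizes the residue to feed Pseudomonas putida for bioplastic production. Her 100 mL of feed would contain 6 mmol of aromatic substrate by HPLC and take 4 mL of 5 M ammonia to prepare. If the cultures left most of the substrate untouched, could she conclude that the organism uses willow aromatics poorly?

Start from what each number counts. HPLC counts selected substrates, while neutralization counts every acid present. The ammonia remains mostly as ammonium, so:

Feed ammonium = base concentration × base volume ÷ feed volume.

Here, 20 mmol in 100 mL gives 200 mM, or 3.3 per substrate molecule. Pure monocarboxylic acids would bring only 60 mM. For the culture's load, allow for dilution and add ammonium from medium and pH control.

This balance cannot identify why conversion stalls. Similar poplar extracts can convert poorly when concentrated in Novosphingobium, possibly through ammonium or co-extracted organics. That evidence is thin, and for willow and Pseudomonas it marks only a risk.

She should try several dilutions, then compare buffered cultures at low substrate concentration given extract, pure substrates, or pure substrates with matched ammonium salt. If extract and salt control fail alike, she should reduce ammonium. If only extract fails, she should target organics.

Her conclusion must wait. Should dilution give too little product, she should try pH 5.5 extraction with water back-extraction, which lowers the ratio for poplar without a proven conversion advantage at equal strength, checking recovery at small scale first.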